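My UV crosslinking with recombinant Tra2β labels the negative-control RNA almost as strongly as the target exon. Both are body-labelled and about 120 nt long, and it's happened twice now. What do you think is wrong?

My best bet is that the reaction is too permissive, with too much protein and too little competitor. Tra2β has sticky, basic RS domains, and on its own it will crosslink to almost any RNA that long.

Titrate protein from about 10 to 300 nM against equal molar amounts of both probes, around 1 nM. Then take the lowest concentration giving a clear band and try tRNA at 10, 50 and 200 ng/µl in 100 to 150 mM KCl. The control should fade first. Spin the protein beforehand, since aggregates bind indiscriminately.

If the two fade together, your control may contain real sites. Check it, including vector-derived sequence, for purine-rich stretches and the weaker CA-rich sites that Tra2β also recognises. The best replacement is the same exon with its sites mutated.

The label could also be hiding a real preference. After RNase digestion, you only see label close to the crosslink, so labelled UTP under-reports a purine-rich site and flatters a U-rich control. Switch to labelled ATP or GTP, and digest with both RNases A and T1.

To separate those two possibilities, compete the labelled target with a 10- to 100-fold excess of each cold RNA. If the target competes better, binding is specific and the readout is misleading you. If they remain equal, try the RRM with its short flanks, or crosslink in nuclear extract and immunoprecipitate.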